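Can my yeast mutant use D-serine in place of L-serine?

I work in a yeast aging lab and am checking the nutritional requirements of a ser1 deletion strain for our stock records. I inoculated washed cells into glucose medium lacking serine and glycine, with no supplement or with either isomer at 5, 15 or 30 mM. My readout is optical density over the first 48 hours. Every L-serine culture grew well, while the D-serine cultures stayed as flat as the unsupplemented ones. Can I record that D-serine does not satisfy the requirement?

Yes, that is the right reading, and your experiment is the standard way to establish it.

Caution about D-serine is needed when someone uses it as an inactive control for stationary-phase survival. At roughly 10–30 mM, it can prolong the life of yeast left in spent medium even though it cannot replace L-serine. Taking it as the baseline then makes the L-serine benefit look too small.

Two of your doses fall in that range, but your readout is growth over 48 hours, and your claim concerns nutrition. A sustained rise in optical density requires new biomass, for which this mutant needs a usable serine source. Keeping the inoculum alive for longer would not produce that rise. You can finish the analysis in the ordinary way.

1. Subtract the reading of cell-free medium from every measurement, and plot each culture against time.

2. Confirm that the cultures started at similar densities, so that their gains can be compared directly.

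3. Use the unsupplemented cultures as the negative control. Their flat curves show that the strain has the expected requirement and that washing left too little serine to support appreciable growth.

4. Use the L-serine cultures as the positive control. Their growth shows that the inoculum was alive and that the medium supplied everything else it needed.

5. For each culture, subtract the starting density from the density at 48 hours. Summarize these gains by condition, with the spread among any replicates, and compare each D-serine dose with the unsupplemented value.

6. Save the curves along with the medium recipe, temperature, doses and incubation time, so that the next user knows what was tested.

A suitable entry would read, "This strain grows with L-serine, but D-serine at 5–30 mM does not support detectable growth within 48 hours in medium lacking serine and glycine." You do not need lifespan curves, pH measurements or additional mutants to support that statement.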